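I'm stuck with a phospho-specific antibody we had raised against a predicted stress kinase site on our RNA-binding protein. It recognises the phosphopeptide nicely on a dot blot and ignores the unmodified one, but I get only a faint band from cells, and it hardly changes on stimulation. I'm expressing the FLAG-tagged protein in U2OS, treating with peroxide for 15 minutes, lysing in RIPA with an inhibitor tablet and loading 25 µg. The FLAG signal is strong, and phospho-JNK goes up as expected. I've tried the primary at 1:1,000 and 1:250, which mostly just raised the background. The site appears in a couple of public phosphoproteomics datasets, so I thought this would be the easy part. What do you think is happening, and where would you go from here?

My bet is that little of the protein is phosphorylated, and the faint band is mostly background. Phospho-JNK doesn't prove that your site responds.

Immunoprecipitate with FLAG from 0.5 to 1 mg of lysate, comparing wild type with the alanine mutant, with and without stimulation, plus a lambda phosphatase control. Check that your tablet covers phosphatases, as many only inhibit proteases. Block in BSA and return to 1:1,000. Try 30 and 60 minutes too, alongside anisomycin, and check the pellet, since stressed RNA-binding proteins can become insoluble.

A band lost with both mutation and phosphatase is real, and if it stays constant, the site may be constitutive. If nothing specific appears, use MS on the immunoprecipitate to distinguish an unmodified site from an antibody that only recognises peptide.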